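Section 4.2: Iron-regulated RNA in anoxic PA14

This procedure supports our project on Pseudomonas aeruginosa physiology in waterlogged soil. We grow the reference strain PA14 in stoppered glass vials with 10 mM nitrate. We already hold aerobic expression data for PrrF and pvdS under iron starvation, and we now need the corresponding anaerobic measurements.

Most newcomers begin by dropping iron from the medium. In nitrate-respiring cultures, this brings growth close to a standstill with little PrrF or pvdS induction, so a small, iron-depleted pellet is no proof of a response.

1. Preculture with all metals, because prior starvation is unlikely to improve induction.
2. Put 5 µM Fe(II), the usual trace metals, and 1 mM calcium in every oxygen-purged vial. Calcium enables tight binding in the next step.
3. Add 10 µM calprotectin to test vials and matching buffer to controls. This protein sequesters Fe(II) and strongly induces both markers while permitting growth.
4. Seed at OD600 0.05 and incubate for about 8 hours at 37°C, so that the response can develop.
5. Require increasing viable counts alongside elevated PrrF, feoB, and phuR. Ignore pyoverdine, which can be absent despite induction.
6. Include znuA and mntH2, because zinc and manganese are also bound.
7. Compare 0, 10, and 20 µM on first use, since outcomes elsewhere have been inconsistent. Adopt the lowest dose that passes step 5.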